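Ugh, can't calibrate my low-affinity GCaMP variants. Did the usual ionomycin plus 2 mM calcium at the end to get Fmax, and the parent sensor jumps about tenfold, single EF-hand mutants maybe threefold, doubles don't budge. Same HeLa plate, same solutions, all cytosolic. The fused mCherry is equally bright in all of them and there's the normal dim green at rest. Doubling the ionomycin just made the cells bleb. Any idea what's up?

Most likely you aren't saturating the mutants. Ionomycin with 2 mM external calcium doesn't bring the cytosol to 2 mM, because pumps and mitochondria keep removing it. Free calcium often reaches only the micromolar range, enough for the parent but well short of what EF-hand mutants may need. Your parent, single, double ranking fits that.

The other real possibility is that the mutations have damaged the fluorescence switch. Normal mCherry and resting green show that the protein is expressed and the chromophore matures, but not that it can respond.

I'd separate these by controlling calcium directly:

1. Make a quick lysate of each variant in 100 mM KCl and 30 mM MOPS, pH 7.2. Read green over mCherry in EGTA and at 0.1, 1 and 10 mM calcium. If the doubles brighten, your problem was calcium delivery.

2. Titrate the responders over about a dozen concentrations. Use EGTA buffers up to about 1 µM, HEDTA or NTA for the intermediate range, and unbuffered calcium above roughly 100 µM. Avoid phosphate and bicarbonate, which precipitate calcium, and recheck pH, since calcium releases protons from chelators.

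3. For Fmax on the microscope, permeabilise in the same buffer with alpha-toxin, whose pores retain the sensor. Digitonin at about 10 to 20 µM is easier, but cytosolic sensor leaks out, so image quickly and use the mCherry ratio. Leave out ATP and add thapsigargin and FCCP to stop sequestration.

A curve shifted right with a plateau near the parent's means you simply have lower affinity. A clear but lower plateau means reduced dynamic range. If it is still climbing at the top concentration, report only a lower bound on Kd.

No response at 10 mM means the variant is no use as a calcium sensor, though its switch may still work. If that matters for redesign, titrate chemically different ions, such as cadmium, in chelator-free lysate alongside the parent. Even an ion that is weak on the parent may depend less on the side chains you removed. This may not work in GCaMP, so a negative is inconclusive, and any brightening can't stand in for Fmax.

If permeabilisation proves awkward, image saturated lysate with the same optics and use its green to red ratio as an approximate maximum for each variant. Don't borrow the parent's tenfold range for the mutants.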